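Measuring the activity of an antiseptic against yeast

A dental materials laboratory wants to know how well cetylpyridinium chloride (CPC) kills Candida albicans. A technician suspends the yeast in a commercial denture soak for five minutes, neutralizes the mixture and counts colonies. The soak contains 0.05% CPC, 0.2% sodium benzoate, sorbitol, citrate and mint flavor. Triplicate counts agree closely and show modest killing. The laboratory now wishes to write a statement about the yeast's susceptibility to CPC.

These counts describe the denture soak. A statement about CPC requires a test of CPC alone, because ingredients that kill nothing can still hold an antiseptic back. Benzoate weakens CPC, probably by encouraging it to form micelles and leaving less free to attack membranes. Close triplicates cannot expose this, since every tube contains the same benzoate.

1. Read the whole ingredient list, looking first for aromatic or hydrophobic anions. Convert amounts with mM = 10,000 × percent (w/v) / molecular weight. Sodium benzoate (144 g/mol) comes to about 14 mM, nearly ten times the 1.5 mM of CPC (340 g/mol).
2. Set up the decisive comparison: the soak, 0.05% CPC alone, and CPC with each suspect added separately at its product concentration. Include the base without CPC if possible. Keep pH, inoculum, organic soil and contact time equal.
3. End exposure with a validated neutralizer. Verify that untreated yeast survives processing and that carryover does not suppress colonies, then establish the counting limit for each liquid.
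4. Calculate log10(control count / treated count) against controls handled identically. If an addition lowers this value by more than replicate scatter, it is an antagonist. If CPC leaves no colonies either with or without the addition, repeat with a shorter soak before judging.
5. Compare the rebuilt mixture with the commercial one. Any remaining difference points to another interaction or to a CPC content different from the label.

Until this is done, report the figure for the formulation and explain that it probably underestimates CPC. Suppression can be large enough to turn a pass into a failure. However, the evidence for benzoate is limited to small laboratory experiments on one virus strain, so its effect on yeast must be established by the comparison in step 2.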